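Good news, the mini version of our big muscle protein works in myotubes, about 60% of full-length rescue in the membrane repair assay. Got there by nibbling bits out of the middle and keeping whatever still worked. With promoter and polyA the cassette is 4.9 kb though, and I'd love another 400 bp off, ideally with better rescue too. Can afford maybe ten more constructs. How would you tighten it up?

I'd take the 400 bp from the noncoding parts first, and spend the protein changes on improving rescue. Assuming this is for AAV, check whether 4.9 kb includes the ITRs, which add about 290 bp toward a limit of roughly 4.7 kb.

1. Use two constructs for the cassette. A synthetic polyA of about 50 bp saves around 175 bp over bGH, and CK8e or SPc5-12 saves over 300 bp against MHCK7. Remove tags, cloning leftovers and any dispensable intron too.
2. Use three to repair junctions. Nibbling can leave partial domains that destabilize the protein, so map your cuts onto an AlphaFold model and an ortholog alignment. Remove broken domains completely, joining within natural linkers.
3. Use three for domain choices, such as swapping a retained domain for one whose loss cost you activity. If you kept a domain only because cuts inside it killed rescue, try deleting it whole, since a misfolded remnant can sometimes do more harm than losing the domain. If this is dysferlin, keep C2A and the C-terminal membrane anchor, and compare with the published nanodysferlins.
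4. Save two for combining the winners.

Before ordering, compare mini and full-length by blot and staining. Low abundance favors junction repair and codon optimization, whereas normal abundance and localization suggest a missing function, though they don't exclude an interfering remnant. Score rescue at matched expression across three differentiations.

If your regulatory elements are already minimal, you need to lose about 133 residues, roughly one C2 domain. Should that cost too much activity, dual AAV is the fallback. Test finalists in animals early, since myotube repair doesn't guarantee muscle protection.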